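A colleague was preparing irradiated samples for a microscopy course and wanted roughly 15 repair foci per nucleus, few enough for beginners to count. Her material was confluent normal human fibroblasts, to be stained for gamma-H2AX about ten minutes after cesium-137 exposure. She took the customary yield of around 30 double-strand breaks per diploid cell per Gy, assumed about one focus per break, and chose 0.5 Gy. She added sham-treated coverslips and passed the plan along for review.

The calculation is a sound starting point, and she should go ahead.

Converting breaks directly into foci does cause trouble with RAD-51 in C. elegans pachytene nuclei. There, the gain after one hour is around 0.7 foci per Gy, about a third of the predicted break yield, so doses are better chosen from measured counts. Even in worms the findings differ among laboratories, and a local pilot is needed to check them.

Her slides show gamma-H2AX in human fibroblasts. The yield she used comes from mammalian cells, and this mark forms around breaks within minutes whether or not they go on to load RAD-51. In resting cells at a low dose and an early fixation time, about one focus per break is an accepted approximation. Borrowing the worm correction would only crowd the nuclei and make them harder to score.

Dividing 15 by 30 gives 0.5 Gy, as she found. She should subtract the background seen on the sham coverslips and inspect one irradiated coverslip before staining the whole class set.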